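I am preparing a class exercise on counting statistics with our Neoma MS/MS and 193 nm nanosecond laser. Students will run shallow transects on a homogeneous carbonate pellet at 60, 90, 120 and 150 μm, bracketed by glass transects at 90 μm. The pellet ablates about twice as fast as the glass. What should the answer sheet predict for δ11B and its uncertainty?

The exercise varies the sample's conditions while the reference stays put. That tests accuracy as well as precision, since a correction obtained at one setting need not hold at another.

The error bars should shrink as the beam widens, but expect the means to agree at 60 and 90 μm and then rise. Students may well pick the tightest result as the truest. They could not deduce the direction, since plasma loading predicts the fall seen on older instruments. Coarser aerosol is only a candidate explanation.

Give no figure for the rise until you have measured it, as the evidence is limited and the slope varies. Have them run triplicates, subtract the 90 μm mean, and plot against (d/90)². The answer sheet should recommend 90 μm on both materials, even though the pellet then delivers about twice as much material.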